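Dear student,

An immunologist naturally expects an antibody to decide where its cargo goes. Yet a small peptide cargo can bind immune cells on its own, through a partner still unknown, taking the antibody to cells that lack its target.

RNA chemists face something similar. A capture tag built into a crosslinking probe can bury the true target among irrelevant RNAs, probably because the tag or linker is slightly sticky. Both additions bring interactions of their own, which leads me to your plan.

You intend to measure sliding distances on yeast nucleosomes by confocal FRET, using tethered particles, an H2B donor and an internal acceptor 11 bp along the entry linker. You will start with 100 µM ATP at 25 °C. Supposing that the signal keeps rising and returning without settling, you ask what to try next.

Your addition will also touch something, namely the histone core, and could change the outcome. Here I suspect obstruction more than stickiness, which would make you underestimate the motor's reach. Other groups' findings are inconsistent, so your system needs its own test.

Before raising ATP, find out whether the dye is making attempts fail. Put entry-labelled, unlabelled and exit-labelled nucleosomes through the same native-gel sliding assay. If only the first remodels poorly, measure steps from the exit side. Just moving the dye outward won't settle it, since obstruction and continued travel both predict a later peak. Finally, record enzyme without ATP, which can give half the rise and just as many returns, and judge your ATP traces against that.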